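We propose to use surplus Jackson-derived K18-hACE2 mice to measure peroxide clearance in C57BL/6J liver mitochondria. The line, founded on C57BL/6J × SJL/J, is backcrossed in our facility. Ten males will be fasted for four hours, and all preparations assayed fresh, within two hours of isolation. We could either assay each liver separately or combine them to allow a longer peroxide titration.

Reviewer's comment: Damage during storage is the usual objection, but these mitochondria will be used fresh. My concern is that descendants of a cross are standing in for one of its parents. Backcrossing dilutes the other parent's contribution on average, without guaranteeing its removal at any given gene.

Here that gene is Nnt, whose product supplies mitochondrial NADPH for peroxide removal. It is disrupted in C57BL/6J and intact in SJL/J. Carriers in a combined preparation could raise the clearance rate, which you would then report as the capacity of mitochondria lacking NNT.

Keep the livers separate. K18-hACE2 mice from Jackson cannot be assumed to have the deletion, probably because of their mixed origin, and even a colony backcrossed in-house can include carriers. Before scheduling isolations, test an ear punch from every male with a PCR that distinguishes both alleles. Record the result apart from supplier and pedigree, and analyse any carriers separately. If the titration needs more material, combine only confirmed deletion homozygotes, and describe them by that genotype, since it does not prove that they are pure C57BL/6J.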